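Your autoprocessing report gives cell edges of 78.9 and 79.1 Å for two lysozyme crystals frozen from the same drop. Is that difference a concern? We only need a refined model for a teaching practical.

No, that difference is not a concern. It is only 0.25%, well within the normal variation between frozen crystals from one drop, and both values are typical of tetragonal lysozyme. Small differences in cooling and cryoprotection easily account for it.

Pick the dataset with the better resolution and completeness, and refine against that alone, using its own cell. One lysozyme crystal normally gives all the data you need.

Check that the space group is P43212, since autoprocessing may report P41212 or P422. Then use a standard model such as PDB entry 193L, place it with Phaser or DIMPLE, and run a few rounds of REFMAC or phenix.refine with inspection in Coot. Keep the same 5% of free reflections throughout. With data to 2 Å or better, an Rfree in the low twenties or below is fine for teaching.

For the practical, delete a few well-ordered side chains, such as a tryptophan, and refine briefly so that the students have clear difference density to build into. The second dataset makes a handy independent exercise.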